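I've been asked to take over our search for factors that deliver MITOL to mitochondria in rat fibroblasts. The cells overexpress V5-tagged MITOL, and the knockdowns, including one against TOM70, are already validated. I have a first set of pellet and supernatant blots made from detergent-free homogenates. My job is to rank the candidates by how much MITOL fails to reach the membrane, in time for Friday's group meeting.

A quick ranking would count every soluble molecule as a delivery failure, including MITOL that arrived correctly and came loose after lysis. That loss can be considerable despite four transmembrane helices, so even my control may fall well short of complete pelleting. I can't subtract a standard background, since no fixed ratio is known.

I need fresh homogenates, made fast on ice with 10 µM NMS-873 in the buffer only. This targets p97/VCP, which may go on extracting MITOL from the membranes of broken cells. I'll discard nuclei, spin at 3,000 × g, and respin the liquid at 100,000 × g. From blots of equal cell equivalents, my score will be S/(P1 + P2 + S), where S is the final supernatant and P1 and P2 are the pellets. I'll verify recovery against input and separation with TOM20, PMP70 and LDH.

This combination is usable in human cells, but I don't know what the inhibitor adds alone or whether rat cells behave alike. Parallel vehicle lysates will test that. Soluble signal can also be real, particularly without TOM70, so I'll accept candidates when microscopy also shows dispersed MITOL.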